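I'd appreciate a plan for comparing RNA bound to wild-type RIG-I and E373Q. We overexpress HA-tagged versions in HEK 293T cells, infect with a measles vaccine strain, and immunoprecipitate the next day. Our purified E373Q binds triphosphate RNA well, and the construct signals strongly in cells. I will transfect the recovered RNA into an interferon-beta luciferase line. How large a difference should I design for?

Design for a large one, with wild-type RNA clearly active and E373Q RNA close to background. The mutant tends to bring down roughly three times as much RNA, but predicting one-third of the activity assumes that viral capture is unchanged. Without hydrolysis, RIG-I apparently gets stuck on abundant host duplexes, especially 28S rRNA, and little remains available for measles RNA.

Your observations do not argue otherwise. Pure triphosphate RNA faces no competitors, and E373Q signals on host RNA that ordinary reporter cells ignore.

1. Define background with an irrelevant HA-tagged protein and an RNA-binding mutant, both from infected cells. These are the samples E373Q will probably resemble.
2. Add K270I. It is defective in ATP binding and cannot signal, but its RNA should stimulate about as well as wild type's.
3. Measure recovered RNA and protein, and calculate Y, the mutant's RNA per protein divided by wild type's. Compare 28S:18S ratios with the inputs to look for ribosome trapping.
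4. Transfect 250 ng per well of a 24-well plate, with a wild-type dilution series extending to background. After background subtraction, calculate A as the matching wild-type mass divided by 250 ng.
5. Calculate A × Y. Dilution alone gives about one, whereas lost stimulatory RNA gives much less. If E373Q matches the controls, use the lowest detectable wild-type dose to set an upper bound.
6. Quantify measles RNA in inputs and pulldowns, since mutant-induced interferon could have reduced infection. Mix the two preparations to reveal any reporter inhibition.
7. Include ATP in any follow-up with purified proteins, because wild type otherwise binds ribosomes about as well as the mutant.

I cannot promise a fold difference. The evidence is limited to overexpression and a related reporter, and competition has been inferred, which makes step 6 worth doing.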